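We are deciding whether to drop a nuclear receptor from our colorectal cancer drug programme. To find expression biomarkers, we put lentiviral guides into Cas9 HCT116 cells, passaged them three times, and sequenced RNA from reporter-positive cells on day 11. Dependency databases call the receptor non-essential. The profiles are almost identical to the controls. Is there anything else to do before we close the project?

Your only sample comes from day 11, roughly ten doublings after transduction. A strong signature on days 3–5 can disappear within the first week if receptor-positive cells overtake the knockouts or the knockouts compensate. That can happen despite reporter sorting and a non-essential label, so your negative is inconclusive.

Keep the project open and transduce again. Sequence days 3, 4 and 5 against controls of the same age, prioritising day 4 and verifying receptor loss. Findings on this vary by lab, so add a late sample to see whether timing matters here.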